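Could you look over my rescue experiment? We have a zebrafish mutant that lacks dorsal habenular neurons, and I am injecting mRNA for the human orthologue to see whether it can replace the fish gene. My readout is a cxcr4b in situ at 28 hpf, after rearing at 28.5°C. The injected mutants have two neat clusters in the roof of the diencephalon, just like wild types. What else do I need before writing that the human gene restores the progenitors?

You need a later readout, because uninjected mutants may well have those clusters too. Projection neurons of the pineal express cxcr4b on both sides at that age, while the habenulae contribute a few cells on the left, if any. An inactive mRNA could therefore look like a complete rescue.

Set up injected mutants, control-injected mutants and wild-type siblings, and split each group between two fixations.

Fix the first half near 36 hpf. Combine fluorescent cxcr4b detection with HuC/D and a nuclear dye, and image dorsally by confocal. Trace the pineal by shape and position, since HuC/D also stains habenular neurons, then score left and right habenulae outside your tracing. This timing comes from limited evidence and injection can slow development, so match stages and verify that virtually all wild types are positive.

Fix the rest at 48 hpf for brn3a, leaving tectal cells out of the score. Retinal cxcr4b and tectal brn3a will show that your probes worked.

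Claim rescue if both habenular markers return in injected mutants while remaining missing in control-injected mutants.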